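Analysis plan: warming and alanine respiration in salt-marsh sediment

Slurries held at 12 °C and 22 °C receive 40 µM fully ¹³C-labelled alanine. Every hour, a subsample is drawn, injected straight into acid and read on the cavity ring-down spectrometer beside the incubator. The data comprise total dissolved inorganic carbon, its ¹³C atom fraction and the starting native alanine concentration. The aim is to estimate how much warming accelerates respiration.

Rates will come directly from the isotope time courses. When subsamples wait for analysis, cells can survive even mercuric chloride and turn leftover label into CO₂, which calls for checking each vial against substrate loss in a frozen partner. Here every subsample is acidified and measured on withdrawal, so that check is unnecessary.

We will calculate excess ¹³C as inorganic carbon concentration times atom fraction above background, correct for withdrawals, headspace and dilution, and regress it against time. Each bottle's slope, divided by alanine's labelled fraction, will enter the temperature comparison.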